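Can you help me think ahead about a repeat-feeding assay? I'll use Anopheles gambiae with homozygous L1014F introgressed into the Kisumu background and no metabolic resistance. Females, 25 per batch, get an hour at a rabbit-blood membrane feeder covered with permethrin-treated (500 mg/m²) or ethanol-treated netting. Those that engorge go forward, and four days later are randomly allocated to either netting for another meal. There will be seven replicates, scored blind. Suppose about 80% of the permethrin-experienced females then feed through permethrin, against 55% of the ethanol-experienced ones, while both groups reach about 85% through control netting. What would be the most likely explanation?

The difference appears only on permethrin. Both groups feed at 85% through control netting, so a general change in appetite, vigour or egg-laying status explains little. Permethrin lowers feeding by 30 percentage points in naive females but by only five in experienced ones.

Selection deserves consideration, because the first meal retains roughly 55% of females on permethrin against 85% on control netting. If each female had a fixed probability of feeding through permethrin, the success rate among previous feeders would equal the mean plus the variance divided by the mean. Raising 0.55 to 0.80 requires a variance of about 0.14, or a standard deviation of 0.37. The colony would have to be split largely into habitual feeders and habitual refusers, with stable differences explaining over half the variation in a single feeding outcome. These females are all L1014F homozygotes on a shared laboratory background without metabolic resistance, so the obvious sources of such a split are absent. Residual genetic or size differences could contribute a few points, but are unlikely to supply 25.

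Lingering intoxication is another possibility. However, acute irritation and knockdown generally resolve over minutes to hours in survivors, whereas the interval is about 96 hours, long enough also to digest the meal. Induced detoxification could contribute, but it tends to fade over days and would have to counter irritation that begins at the legs within seconds to minutes of contact.

The most likely explanation is therefore an effect of experience: having fed while contacting permethrin, these kdr females are less irritated or deterred by it four days later. Habituation or learning associated with the blood reward would fit, although feeding rates alone cannot separate these from lasting sensory desensitisation. The assay is sound as planned, and a further group given permethrin contact without a simultaneous meal would test whether the reward is needed.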